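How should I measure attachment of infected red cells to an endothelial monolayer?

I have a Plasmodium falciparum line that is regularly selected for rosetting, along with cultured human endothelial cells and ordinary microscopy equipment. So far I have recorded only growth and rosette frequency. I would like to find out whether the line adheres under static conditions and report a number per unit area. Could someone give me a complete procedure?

Best answer: Begin with unpurified rings, coculture overnight and let gravity do the washing. The customary hour with trophozoites can give a false negative, probably because rosettes shield infected cells. Broken rosettes promptly reform, purified mature cells aggregate, and heparin can block adhesion itself. Rings settle onto the endothelium before they become sticky.

1. Plate endothelium on fibronectin-coated eight-well slides at least 48 hours beforehand, aiming to exceed 70% confluence.
2. Confirm at least 60% rosetting one cycle earlier, as rings cannot be scored for it.
3. Dilute synchronized rings, without enrichment, to 5% parasitemia and 1% hematocrit in endothelial medium lacking heparin. Dispense 500 µL per well.
4. Leave them overnight at 37°C in 5% CO₂. Use pilot smears to verify healthy growth and time the finish for pigmented trophozoites.
5. Detach the chambers and lay the slide upside down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. The attachment is so fragile that even dipping in a staining jar can strip bound cells.
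6. Give the slide one hour in 2% glutaraldehyde, then apply Giemsa. Most uninfected rosette partners will be lost during fixation.
7. Score ten or more fields at predetermined positions, and divide all bound infected cells by the total area in mm². Binding tends to cluster on occasional endothelial cells, so add fields if the estimate fluctuates.
8. Process binding and nonbinding nonrosetting controls from both starting stages with the same wash. Immunostain for the rosetting PfEMP1 variant, because a nonrosetting minority could account for the binding.

Support comes mainly from one line, and other labs' experience is mixed, so check both starting stages with your own parasites. Knobless lines may not bind either way. Binding may also be lower on primary cells and sparse under flow, so a positive result does not demonstrate sequestration in patients.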